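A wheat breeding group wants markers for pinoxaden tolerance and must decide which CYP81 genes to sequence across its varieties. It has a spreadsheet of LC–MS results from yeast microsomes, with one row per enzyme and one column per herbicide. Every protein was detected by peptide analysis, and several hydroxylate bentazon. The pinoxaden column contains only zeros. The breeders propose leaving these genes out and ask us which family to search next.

Let us begin with where a number in that spreadsheet comes from. Someone induces yeast carrying a P450 and a plant reductase, breaks the cells in the cold, clears the lysate at 10,000 × g, and pellets membranes at 100,000 × g. Those membranes meet herbicide and NADPH for 20 minutes, or up to two hours. A zero means that no product was detected in that tube.

Yet some wheat CYP81s that give nothing from pinoxaden in microsomes make small amounts of oxidized product in living cultures. Longer exposure might explain this, although that is untested. Neither confirmed expression nor bentazon activity rules it out, so the breeders could be discarding the genes they want.

Your first step is to ask whether an enzyme known to oxidize pinoxaden gave product under these microsomal conditions. None is listed, so relabel the column as unresolved.

Your second step matters most. Induce cultures of every candidate and feed them pinoxaden for 24 hours. Treat empty-vector yeast identically, because the herbicide can change without any plant P450. Include a known pinoxaden oxidizer if you can obtain one.

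Third, spin out the cells and compare the supernatants by LC–MS. Look carefully for small oxidation peaks above the empty-vector background, and confirm them by accurate mass and fragmentation.

Fourth, make the sequencing list. Keep any gene whose enzyme gives confirmed product, but do not turn culture peak areas into specific activities. If an enzyme is blank in both formats, report no detectable activity, and leave that provisional unless a pinoxaden positive control worked.

Do not conclude that cultures are always the better test. With nicosulfuron, intact cells can be blank while their microsomes are active, so there you would start with microsomes and NADPH. You validate the format separately for each substrate.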